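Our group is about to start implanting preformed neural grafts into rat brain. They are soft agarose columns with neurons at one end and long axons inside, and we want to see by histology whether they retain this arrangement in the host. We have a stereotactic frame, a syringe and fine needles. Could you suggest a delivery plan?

Cover the needle tip for the descent. Open needles, even narrow ones used gently, occasionally compress such grafts in rat brain, whereas sheathed grafts show no obvious compaction. Both observations come from limited qualitative histology, without a matched comparison. Heat-seal one end of close-fitting tubing, trim the seal to 0.5 mm, and weaken it with three lengthwise cuts. Fit it over the loaded needle, open the dura, and advance. At depth, steady the needle, pull the sheath up to split it, and withdraw both while the plunger remains stationary.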